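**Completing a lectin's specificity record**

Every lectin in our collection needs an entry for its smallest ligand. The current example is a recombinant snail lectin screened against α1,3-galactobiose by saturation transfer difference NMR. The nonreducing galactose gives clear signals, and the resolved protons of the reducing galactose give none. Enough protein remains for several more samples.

1. **Leave the entry open for now.** A silent neighbour can make necessary contacts through hydroxyls or near overlapped protons, with no signal even at its linkage position. How often this happens is unknown, so check each lectin.
2. **Prepare the parent, methyl α-galactoside and α1,6-galactobiose separately.** This is the decisive step, because the glycoside removes the neighbour and the isomer moves it.
3. **Match the conditions.** Use 40 µM protein, 2 mM sugar, 2 s saturation and 288 K so that differences reflect the ligands.
4. **Calculate (Ioff − Ion)/Ioff from off- and on-resonance intensities.** Mark overlapped protons as undetermined, since they may conceal contacts.
5. **Read the three results together.** If everything binds, one galactose suffices. If only the parent binds, the neighbour and linkage probably matter. Failure of just the isomer suggests a clash, while failure of just the glycoside suggests extra contacts that tolerate either linkage.
6. **Record concentrations and confirm by competition or affinity measurement.** Both very weak and slowly dissociating ligands can escape detection.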